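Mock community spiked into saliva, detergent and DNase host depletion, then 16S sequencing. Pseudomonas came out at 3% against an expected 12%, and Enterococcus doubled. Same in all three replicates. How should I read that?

The most likely reading is that your depletion is selectively losing Pseudomonas. Detergent can damage Gram-negative envelopes and let the DNase reach their DNA, while thick-walled Enterococcus survives. Its doubling probably reflects other organisms disappearing, since the percentages must add up to 100. Agreement across three replicates shows that the bias is systematic, but not which step causes it.

There are three explanations worth considering, in this order:

- The cells were vulnerable during depletion. This is especially likely with a frozen or preserved mock, and those supplied in an inactivating reagent are unsuitable for this test. Use freshly grown, washed cells, then reduce detergent strength or contact time if losses persist.
- Extraction or PCR is skewing the profile. Check that the expected values are corrected for 16S copy number and that your primers match every member. Poor lysis alone would usually lower Enterococcus, so it fits badly.
- The saliva is contributing reads. It will dilute every mock member, and related oral organisms may be misassigned to Enterococcus. Recalculate using only exact matches to the mock sequences, and check unspiked saliva.

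The quickest test is to split one spiked sample into untreated, full depletion, and spins and DNase without detergent. Extract all three identically and measure Pseudomonas, Enterococcus and human DNA by qPCR, which gives you absolute recovery. Loss only with full depletion implicates the detergent. Loss in both treated portions means already leaky cells, free DNA or poor pelleting. If recovery is equal and the untreated profile is also skewed, look at extraction, PCR and the expected values. Before doing any of this, see whether the other Gram-negatives in your existing data fell too, which would support depletion bias.

If 16S is your final readout, I would simply drop the depletion, as saliva usually amplifies well without it. If you are preparing for shotgun sequencing, choose the mildest treatment that removes enough human DNA, apply it before freezing, and keep an undepleted aliquot for comparison.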